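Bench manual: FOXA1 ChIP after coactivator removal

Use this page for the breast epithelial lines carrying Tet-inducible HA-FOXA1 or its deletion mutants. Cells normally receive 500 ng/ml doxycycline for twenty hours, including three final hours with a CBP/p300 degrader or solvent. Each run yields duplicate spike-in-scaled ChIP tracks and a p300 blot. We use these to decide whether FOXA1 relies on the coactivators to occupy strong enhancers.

A quick reading of overlapping tracks would declare FOXA1 independent of CBP/p300 when its binding may actually have weakened. The degrader can push transgene expression up within hours, and below saturation, a quarter more protein would cancel a one-fifth drop in binding per molecule. Duplicates, spike-ins and the p300 blot would all look fine.

1. Quantify HA in nuclear extracts from both treatments at twenty hours. The evidence for increased expression is narrow and the masking is an inference, so each line needs measuring.

2. Where bands differ, vary doxycycline in degrader-treated dishes until HA equals the solvent control. Arithmetic cannot replace this, because binding may be cooperative or saturated.

3. Calibrate every mutant independently, since constructs can need very different doses.

4. Collect fresh chromatin at those settings, reserving cells to verify HA levels and degradation. Induction can drift between batches.

5. Compare enhancers that were p300-rich before induction, keeping p300-poor sites as a separate group so that they do not dilute a local loss. Persistent signal now supports independence over the three-hour window.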